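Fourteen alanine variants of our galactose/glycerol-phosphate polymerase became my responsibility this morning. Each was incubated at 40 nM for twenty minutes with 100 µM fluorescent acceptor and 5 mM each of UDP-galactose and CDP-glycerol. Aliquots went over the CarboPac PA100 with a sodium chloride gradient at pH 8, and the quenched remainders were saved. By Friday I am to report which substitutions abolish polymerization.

To say "abolish," I have to exclude short products, and an unmoved peak cannot do that. The two residues shift a short acceptor in opposite directions, galactose earlier and glycerol-phosphate later. An impaired variant might add five whole repeats and nearly co-elute with the blank.

My plan is to mix 5 µL of each remainder with 5 µL of 2 M sucrose and run 25% PAGE, once short standards have shown adequate separation. Every gel will carry free acceptor, with wild-type, no-enzyme, no-acceptor and single-donor reactions for comparison. I will scan the tag before Alcian blue and silver staining. The scan is less well established, so I will check it against the standards too.

Any acceptor-dependent ladder or smear distinct from free acceptor and one transfer means the variant still polymerizes. Uncertain variants will get a hundredfold donor excess overnight, followed by HPLC for late polymer. I can also supply only the donor that the acceptor needs next, but I will report that shift as a single transfer.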